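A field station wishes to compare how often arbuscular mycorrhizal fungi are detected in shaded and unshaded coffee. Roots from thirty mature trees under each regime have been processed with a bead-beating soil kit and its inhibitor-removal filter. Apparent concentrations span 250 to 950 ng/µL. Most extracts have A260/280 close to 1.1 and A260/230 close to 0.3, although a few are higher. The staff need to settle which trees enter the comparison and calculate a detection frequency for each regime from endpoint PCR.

Run a trial PCR on the existing extracts before excluding any tree. A conventional purity cutoff would remove most of this survey, and could bias the remainder if root chemistry varies with shade. Substances from phenolic-rich roots can dominate an absorbance spectrum yet leave polymerase active after dilution. Because the target is short and present in many copies, these kit extracts are likely to serve.

Begin with several extracts from each regime, including those with the lowest ratios. Calculate the dilution factor as the reading divided by 20, so that 800 ng/µL calls for a 40-fold dilution. The resulting 20 ng/µL is nominal and probably an overestimate, but little template is required.

Add 2 µL to a 25 µL Taq reaction containing AMV4.5NF and AMDGR at 1 µM each. Cycle 35 times through 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds. Look for a distinct product near 300 bp and an empty no-template lane, disregarding faint, much smaller products as likely primer dimers. If the trial succeeds, screen all the trees in the same way.

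Repeat each negative with more and with less template, and add amplifiable DNA to a parallel reaction. If that spike fails too, inhibition leaves the tree unresolved. If only the spike amplifies, record the target as not detected. For each regime, divide the positive trees by the trees with interpretable results, and report unresolved trees separately.

Where a replacement is needed, grind about 250 mg of roots in liquid nitrogen and use the kit again. Switching to CTAB may raise the ratios slightly and still yield no band.

Experience with such extracts is narrow and does not establish sensitivity in weakly colonised roots, which can be checked by staining roots from negative trees. The frequencies describe detection only, and band identity requires sequencing.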